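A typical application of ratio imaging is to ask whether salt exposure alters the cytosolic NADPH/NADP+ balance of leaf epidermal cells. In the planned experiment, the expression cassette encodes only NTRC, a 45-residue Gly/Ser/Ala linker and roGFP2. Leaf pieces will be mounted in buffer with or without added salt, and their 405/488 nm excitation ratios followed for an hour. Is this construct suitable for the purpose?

The choice of linker depends on the sensor's destination. When a targeting peptide is meant to send NTRC–roGFP2 into plant chloroplasts or human mitochondria, the 45-residue form fails to accumulate there, and the 30-residue form should be used. This cassette has no targeting peptide, and the cytosol is the compartment of interest. The 45-residue form expresses there and needs no import, so it is suitable.

The measurement follows ordinary practice. Select regions of cytosol, subtract background in each channel, and calculate the ratio. Establish its range in the tissue by full reduction with dithiothreitol and full oxidation with peroxide. Follow the salt-free pieces for the same length of time, so that the effects of mounting are not attributed to salt.

Include an inactive sensor with the same linker, in which serines replace the reductase's four active-site cysteines. Any change it shares with the active sensor cannot be taken as evidence of NADPH sensing. With these controls in place, carry out the salt experiment using the cassette as designed.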